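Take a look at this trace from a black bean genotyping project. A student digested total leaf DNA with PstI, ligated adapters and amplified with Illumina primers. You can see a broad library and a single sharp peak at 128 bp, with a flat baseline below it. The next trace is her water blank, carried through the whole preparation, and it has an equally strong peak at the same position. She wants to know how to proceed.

Sharp peaks like this arise when one short molecule amplifies efficiently. With total bean DNA, a peak near 90 bp that requires plant template would suggest priming on mitochondrial DNA. But hers is 128 bp and appears just as strongly from water, which supplies no mitochondria. The ordinary reading, adapter dimer, is right, and depleting organelles would accomplish nothing here. She should titrate the adapters downward, clean up the ligation before PCR and select about 200 to 500 bp. Once another trace confirms that the dimer is gone, she can sequence.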